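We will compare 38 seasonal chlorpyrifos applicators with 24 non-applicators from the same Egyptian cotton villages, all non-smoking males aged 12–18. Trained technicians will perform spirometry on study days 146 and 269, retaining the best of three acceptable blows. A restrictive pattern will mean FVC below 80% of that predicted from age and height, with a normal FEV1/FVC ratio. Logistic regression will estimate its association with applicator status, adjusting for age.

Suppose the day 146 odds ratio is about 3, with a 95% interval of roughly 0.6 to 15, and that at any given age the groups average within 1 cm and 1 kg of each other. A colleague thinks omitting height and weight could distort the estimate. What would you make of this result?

I first ask whether body size could produce this odds ratio. Height and age already enter predicted FVC, and confounding would need a size difference between groups of the same age. A centimetre corresponds to roughly 1.5–2% of FVC, which the prediction largely removes, and a kilogram matters very little. Neither could plausibly triple the odds. Adding both to a model with so few cases would mostly add instability.

Then I consider the measurement itself. A leaky mouthpiece, a blow ended early or a spirometer cooler than the breath can lower FVC, and poorly suited reference equations can label healthy boys restrictive. To create an association, though, these would have to affect applicators more. With trained technicians, acceptable blows and boys from the same villages, I see no reason to expect that.

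I would keep the age-adjusted estimate and read it as suggestive but inconclusive. Applicators had about three times the odds of a restrictive pattern at day 146, but 0.6 to 15 spans modest protection, no effect and substantial harm. Omitting height and weight is unlikely to have distorted it materially. The real limitation is the small number of cases, and day 269 will show persistence in the same boys without being an independent confirmation.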